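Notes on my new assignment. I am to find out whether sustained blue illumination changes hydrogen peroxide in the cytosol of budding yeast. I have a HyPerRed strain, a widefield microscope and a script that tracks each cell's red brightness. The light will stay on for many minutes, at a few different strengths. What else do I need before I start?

My instinct is to read brighter as more peroxide and dimmer as less, but that would give me the wrong sign here. In yeast under steady blue light, this sensor sits flat for a couple of minutes and then loses brightness while peroxide is going up. Bleaching is the likely culprit. A sinking trace alone won't tell me which way peroxide moved.

So what I'm missing is a measure of the dimming by itself. C199S, the version that ignores peroxide, gives me that. It's red too, so it goes in separate cells, imaged on the same schedule with the same settings. Can I get away with one reference run? No, because the dimming rate depends on light strength.

The script needs two divisions. First, I divide each cell by its own pre-light brightness. Second, I divide each normalized sensor value by the average normalized C199S value for that frame and strength. I'm assuming equal proportional dimming of the two probes, and on that basis anything above 1 means peroxide rose.

I'll request the C199S strain today and pair it with every light setting.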